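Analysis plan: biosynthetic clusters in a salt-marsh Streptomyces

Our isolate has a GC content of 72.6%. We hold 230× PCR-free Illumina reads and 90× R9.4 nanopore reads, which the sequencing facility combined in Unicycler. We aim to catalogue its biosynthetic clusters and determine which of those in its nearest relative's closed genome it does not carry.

Absence calls will rest on an independent long-read assembly, because Unicycler inherits Illumina coverage gaps that can remove over a tenth of such a genome. Support for this is limited and inconsistent across labs, so we will measure it here.

1. We will run Canu on nanopore reads alone at 30×, 50×, 70× and 90×, looking for a plateau in size and contiguity.
2. We will polish with Pilon, treating frameshifts without unique Illumina coverage as unresolved.
3. We will align the assemblies, exclude contaminants and duplicated ends, and report (Canu length − Unicycler length) / Unicycler length, with both read depths across extra regions.
4. We will annotate both and reconcile clusters by nucleotide alignment, flagging split and contig-end calls before counting.
5. We will map raw nanopore reads to the relative, taking coverage throughout a cluster as presence.

"Absent" will require no Canu match and no cluster-specific coverage, ideally with reads joining the flanks. Other negatives will read "not detected in this assembly," with the assembler named.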